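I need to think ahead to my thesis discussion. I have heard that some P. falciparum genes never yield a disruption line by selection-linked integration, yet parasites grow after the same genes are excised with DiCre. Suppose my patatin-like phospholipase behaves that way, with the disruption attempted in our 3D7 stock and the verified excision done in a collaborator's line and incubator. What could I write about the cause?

Most people would start by writing that the disruption failed because the plasmid integrated poorly. I would have no evidence for that "because". A recurring construct or locus problem is one possibility. A real fitness cost that shows under drug pressure or long culture is another.

I can state firmly that dispensable genes sometimes resist this technique repeatedly, and that a growing, verified knockout makes mine dispensable in the conditions tested. The technique is a likely source of the disagreement, but our experiments would also differ in lesion, duration, parasite line and perhaps oxygen. Settling that means running both approaches together in one line under identical conditions.

To examine the failure itself, I would transfect three plasmids in parallel: the original, a redesign truncating ahead of the catalytic region, and one against a known dispensable gene. Success with the redesign but not the original would point to my construct. A failed control would point to my procedure. Success with the control alone would leave the failure unexplained.

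I will report the dispensability as a finding and offer both causes as possibilities.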